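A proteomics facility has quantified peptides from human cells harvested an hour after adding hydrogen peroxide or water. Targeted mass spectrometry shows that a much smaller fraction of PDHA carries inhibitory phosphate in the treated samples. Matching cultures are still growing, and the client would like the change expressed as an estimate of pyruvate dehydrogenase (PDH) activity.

Converting lost phosphate into gained activity probably gets the direction wrong. Working PDH needs both unphosphorylated PDHA and functional DLAT, its E2 subunit. Roughly, then:

Activity ∝ enzyme amount × unphosphorylated fraction × DLAT function.

Peroxide reversibly oxidizes three DLAT cysteines, shrinking the last factor enough to outweigh dephosphorylation. Respiration cannot supply that factor, since glutamine use can raise it. Therefore, assay activity per milligram of protein in mitochondria isolated with phosphatase inhibitors and without reductants, expecting a decrease. Findings differ between laboratories, so confirm the direction in these cultures.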